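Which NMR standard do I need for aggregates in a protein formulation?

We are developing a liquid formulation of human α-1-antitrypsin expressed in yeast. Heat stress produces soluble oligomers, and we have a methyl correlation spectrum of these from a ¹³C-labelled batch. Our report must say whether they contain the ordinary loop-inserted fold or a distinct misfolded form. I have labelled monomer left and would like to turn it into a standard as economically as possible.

Best answer: Spend the extra protein and make the standard with chymotrypsin, which cuts the P1–P1′ bond. Glu-C is more economical because it escapes trapping, but its P5–P4 cut shortens the inserted strand by four residues. Methyls at the bottom of sheet A then shift by as much as 0.3 ppm, and your report could describe a new misfolded form that does not exist.

After a trial digest, incubate about 1 mole of bovine chymotrypsin per 1.5 moles of antitrypsin at 37 °C overnight. Expect covalent complex to consume much of the batch. Add a serine protease inhibitor cocktail, then purify by anion exchange (20 mM Tris, pH 8.0, 0–1 M NaCl), choosing fractions that contain only free cleaved protein by SDS-PAGE.

Match the oligomers' glycosylation, buffer and acquisition temperature, then map Δδ = √[ΔδH² + (ΔδC/4)²] onto the structure. Close agreement identifies the inserted fold, although it does not prove a particular linkage. The approach is best supported for small heat-induced polymers, so check aggregates from other stresses separately.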